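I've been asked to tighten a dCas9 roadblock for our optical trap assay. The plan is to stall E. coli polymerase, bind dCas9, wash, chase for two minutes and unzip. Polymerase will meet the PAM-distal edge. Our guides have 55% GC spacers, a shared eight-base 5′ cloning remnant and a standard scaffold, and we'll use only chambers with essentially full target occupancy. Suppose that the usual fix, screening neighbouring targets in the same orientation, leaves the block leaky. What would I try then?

Anyone would first suspect empty targets, but the occupancy requirement takes care of those.

What bothers me is the piece that every candidate would share: a spare length of strand, paired with nothing, at the point where a motor begins prying a duplex apart. An end that is already lifted probably gives separation a head start. Changing the paired sequence behind it would leave that weakness in place.

In my assay the motor is polymerase, which rezips the DNA and drives the guide off from its 5′ end. The lifted end is the cloning remnant. It would travel with me to each new target, raising read-through, and I might decide that the whole region is hard to block.

So I'll work on the 5′ end before ordering more spacers. Unpaired extensions weaken a PAM-distal block, whereas the extensions that strengthen it pair with the displaced DNA strand and bridge the bubble. For one target I'll make the current guide, a version with no extension, and a version with a seven-nucleotide inverted repeat. I expect about 40% read-through from the second and about 10% from the third, and I'll have to measure how much worse the first is. Chase time and GreB will stay fixed. Before chasing, I'll confirm bridging by checking that the PAM-distal force dip disappears from most unzipping traces.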